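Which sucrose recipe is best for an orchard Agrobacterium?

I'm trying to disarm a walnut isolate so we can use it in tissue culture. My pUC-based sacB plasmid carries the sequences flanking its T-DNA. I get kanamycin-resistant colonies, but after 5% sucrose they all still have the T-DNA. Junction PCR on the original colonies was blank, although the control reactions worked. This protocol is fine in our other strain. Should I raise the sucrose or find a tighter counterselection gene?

Neither is likely to help, because your blank junction PCR suggests that the plasmid never integrated. Counterselection only recovers deletions after recombination has happened, and some strains give no crossovers with suicide donors that work well elsewhere. Spread untransformed cells on your antibiotics, too. Natural kanamycin resistance could explain those colonies.

I would move to a donor that replicates, which should give exchange far more cells and time. The catch is that every transformant is resistant whether or not it recombines, so you need to see which parts of the plasmid remain.

Take a pVS1 vector with no T-DNA borders. Clone roughly 1 kb from beyond each outermost border of your target. Between these arms, put spectinomycin resistance and sfGFP, with an FRT site at each end of the pair, both facing the same way. Elsewhere on the vector, put sacB, eforRed and a second resistance gene.

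Electroporate and, if your isolate is sensitive, select on 100 µg/mL spectinomycin at 28°C for three days. Inoculate about eight colonies into separate tubes of antibiotic-free broth and grow them overnight. Don't skip this, because going straight to sucrose can give poor plasmid loss. Then spread on M9 with spectinomycin and 10% sucrose.

You want green colonies with no red. Red ones have survived with the backbone, and they may be common when recombinants are rare. Restreak on the same medium, wait for the color, and confirm replacement using primers beyond both arms.

Next, bring in an unstable Flp plasmid and look for lost fluorescence and a shorter PCR product. Grow without antibiotics and replica-plate to find clones that have dropped it. One FRT scar remains. Sequence the genome to check the deletion and the remaining Ti plasmid, compare gall formation with the parent, and test reporter delivery separately.

This approach has a short track record, so use your first round to judge how many plates you need.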